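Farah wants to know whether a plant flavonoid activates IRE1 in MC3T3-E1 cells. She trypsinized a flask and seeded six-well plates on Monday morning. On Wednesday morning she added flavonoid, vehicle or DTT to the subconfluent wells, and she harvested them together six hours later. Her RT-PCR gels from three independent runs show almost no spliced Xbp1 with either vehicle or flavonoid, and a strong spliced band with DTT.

Question 1. What should she do first?

She should calculate spliced/(spliced + unspliced) intensity for each lane and compare flavonoid directly with vehicle.

Question 2. Could passaging have masked a response?

No. Attachment and spreading trigger splicing in these cells, with or without trypsin, but it peaks around 6 hours after plating and is gone by 24. Hers had two days before treatment, so the usual comparison stands.

Question 3. What can she conclude?

DTT shows that the assay worked. The flavonoid caused no detectable splicing at this dose and time.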